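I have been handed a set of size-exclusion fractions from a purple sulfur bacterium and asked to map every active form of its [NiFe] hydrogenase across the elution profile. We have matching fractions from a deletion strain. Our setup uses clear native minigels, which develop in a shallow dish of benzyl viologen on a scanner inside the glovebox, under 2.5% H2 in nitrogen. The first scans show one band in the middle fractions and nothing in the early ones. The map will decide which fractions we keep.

Before I discard anything, I need to consider how much substrate reaches that dish. At room temperature, dissolved H2 is about 0.8 mM multiplied by its partial pressure in atmospheres. That gives 20 µM here, a fortieth of what pure hydrogen supplies. Hydrogen also helps reactivate oxidized [NiFe] enzymes, which could matter after a long column run. Different forms tolerate the shortage differently, so an early fraction could hold a major complex and still scan blank. The scanner can only record what stains, so the gel has to move into a vessel of pure hydrogen.

1. I will run duplicate gels, chilled and anoxic, with matched loads and the deletion fractions alongside. Crude extract needs around 200–400 µg per lane for a scarce enzyme, but enriched fractions should need less.
2. In the glovebox, I will seal one gel in a transparent, gas-tight vessel with anoxic buffer and 1 mM benzyl viologen.
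3. I will flush it with 100% H2 at the vented gassing station and keep it under that gas throughout.
4. I will photograph it through the wall at intervals until no new bands appear.
5. The duplicate will develop on the scanner with the same dye for the same time, to reveal which forms need high hydrogen.
6. I will excise every active band missing from the deletion for mass spectrometry, then compare apparent masses with summed subunit masses, allowing repeated subunits.

The pure hydrogen gel will decide what we keep. My composition assignments will be provisional, because complexes can migrate together, small subunits can escape detection, and some subcomplexes may form during electrophoresis.

Support for this effect is qualitative and limited to one enzyme, so the duplicate is my check that it applies here. If we later ask which forms work in the cell, I will return to lower pressures.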